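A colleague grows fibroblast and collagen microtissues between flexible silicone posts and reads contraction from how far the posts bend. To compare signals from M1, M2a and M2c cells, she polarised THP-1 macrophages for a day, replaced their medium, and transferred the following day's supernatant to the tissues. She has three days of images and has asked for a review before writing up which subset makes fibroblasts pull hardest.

A supernatant holds only what cells have released since their last medium change, and M1 macrophages can release most of their TNF-α, IL-1β and IL-18 on the first day. Her tissues may never have encountered those signals, so similar deflections would not establish that the subsets act alike. Simply switching to first-day supernatant would introduce LPS/IFN-γ, which has its own effect on collagen contraction.

She should repeat the polarisation in at least three independent batches, saving medium at 24 hours and again at 48 hours, after a day without agents. Samples should be spun and frozen at −80°C. Both sets need testing for the three cytokines above, IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines, with IL-6 optional. If the subset signatures survive the change, her existing experiment may be adequate.

If they fade, she should make a defined substitute for each first-day supernatant, using fresh medium and recombinant factors at the average measured levels, with no polarising agents. She also needs each subset's agents aged for 24 hours in medium without cells. Once the collagen has set, tissues should get one of five treatments: plain medium, first-day supernatant, aged agents, substitute, or substitute plus aged agents. Serum must match across compared groups. She should try the substitutes in 2.5% and 10%, favouring the lower level because serum-driven contraction can obscure differences.

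Images at 24, 48 and 72 hours will give post deflection and percentage compaction, calculated as 100 × (1 − area/initial area).

Above all, substitute plus agents should mimic the real supernatant. Failure suggests an absent factor or an incorrect active dose. Success lets her rank the subsets using substitutes alone, while supernatant versus aged agents reveals whether carryover could explain the response.

The supporting evidence is slim and comes from gel compaction, so this check matters on posts. Her ranking will describe the chosen proteins, leaving other proteins, lipids, vesicles and reciprocal signalling untested.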